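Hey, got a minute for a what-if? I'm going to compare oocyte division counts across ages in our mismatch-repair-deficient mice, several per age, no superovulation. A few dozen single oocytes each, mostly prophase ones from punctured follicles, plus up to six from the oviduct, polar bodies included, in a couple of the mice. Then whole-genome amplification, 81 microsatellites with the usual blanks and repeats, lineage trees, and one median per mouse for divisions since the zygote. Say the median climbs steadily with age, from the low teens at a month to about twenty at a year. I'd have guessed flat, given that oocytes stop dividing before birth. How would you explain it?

I'd start from the fact that stopping division before birth fixes each oocyte's count, but the median stays flat only if the oocytes you sample are drawn from the same distribution at every age. Puncturing follicles mostly gives you the ones currently recruited, and that population can change.

Could the oviduct oocytes cause the rise? They differ in stage and handling, but including the polar body retains the chromosomes present before the first meiotic division, and meiosis adds no further replication. Even if they were biased, six among a few dozen would move the median only about three ranks, in just a couple of mice. That can't plausibly give a steady climb of seven or so divisions, and you can simply recalculate without them.

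I also wonder about mutations accumulating during arrest, since your clock really counts repeat changes. You would need roughly 2% of a replication's mutation load per day for eleven months. Ordinary repair recopies far less DNA than that, so it would have to be unusually concentrated or error-prone at these repeats. I can't exclude it, but it isn't my first choice.

My likeliest explanation is ordered recruitment from the fetal pool. Germ cells that enter meiosis early have divided fewer times and are used first, while those that kept dividing longer are recruited later or survive better. The median then climbs without any oocyte dividing after birth. Postnatal renewal from dividing precursors could give the same trend, but it is a much stronger claim, and medians can't establish it.

To separate these, I'd sample primordial oocytes from young mice. Ordered recruitment predicts that cells around twenty divisions deep are already there, in sufficient numbers to supply the old ovary. If they are convincingly absent, I'd turn to mutation during arrest or renewal, with long-term nucleotide labelling or lineage tracing to distinguish them.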